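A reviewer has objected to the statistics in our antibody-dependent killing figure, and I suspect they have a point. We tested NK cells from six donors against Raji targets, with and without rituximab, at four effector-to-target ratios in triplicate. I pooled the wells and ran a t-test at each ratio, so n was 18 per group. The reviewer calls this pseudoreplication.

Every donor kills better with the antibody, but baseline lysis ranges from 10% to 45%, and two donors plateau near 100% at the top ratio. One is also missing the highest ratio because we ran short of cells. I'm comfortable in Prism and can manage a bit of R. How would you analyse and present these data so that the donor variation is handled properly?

The reviewer is right: your n is six donors. Average each triplicate, then fit a mixed-effects model, which accounts for baseline differences and retains the donor with the missing ratio.

In Prism, use a Grouped table with ratios as rows, treatments as columns and donors as subcolumns, leaving the missing values blank. Choose the mixed-effects analysis with both factors repeated and the Geisser-Greenhouse correction, then compare treatments at each ratio with Šídák's adjustment. Report the overall antibody effect and each difference in percentage points with its 95% confidence interval.

Keep the two donors who plateau, but explain that the ceiling compresses their antibody effect, so a treatment-by-ratio interaction may simply reflect saturation. If the residuals look poor, average each donor's lysis across the three shared ratios for each treatment and run one paired t-test. Avoid Wilcoxon tests at each ratio, since six pairs cannot give a two-sided p below 0.031 even before correction.

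For the figure, show six small donor panels with both curves, plus a panel of paired differences with means and confidence intervals. State in the legend that points are means of technical triplicates, with six donors (five at the highest ratio). As every donor improves, your conclusion is likely to hold.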